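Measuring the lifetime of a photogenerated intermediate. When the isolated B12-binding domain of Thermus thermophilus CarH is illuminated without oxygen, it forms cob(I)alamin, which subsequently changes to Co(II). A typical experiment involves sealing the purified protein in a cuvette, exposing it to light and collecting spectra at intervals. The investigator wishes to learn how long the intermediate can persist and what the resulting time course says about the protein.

A lifetime belongs to a protein in a particular solution. In this domain, Co(I) disappears faster in Tris than in phosphate; at room temperature, about an hour in Tris suffices for complete wild-type conversion. However clean the curve, buffers must be compared before its timescale is ascribed entirely to the protein or to traces of oxygen.

The cause is unsettled. Tris may react with Co(I), or it may be a bystander while phosphate stabilises the bound cofactor. A thorough exchange addresses either possibility.

To prolong the intermediate, transfer the protein into phosphate in the dark. A provisional recipe is 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Degas, seal and illuminate, then follow the slower loss of Co(I) at 388 nm and the appearance of Co(II) at 475 nm. State the buffer, concentration, pH and temperature, and hold them constant between proteins.

Tris remains appropriate for making Co(II), for measuring or freezing within seconds, and for producing the light-adapted state in air. For sustained anaerobic Co(I), choose phosphate.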